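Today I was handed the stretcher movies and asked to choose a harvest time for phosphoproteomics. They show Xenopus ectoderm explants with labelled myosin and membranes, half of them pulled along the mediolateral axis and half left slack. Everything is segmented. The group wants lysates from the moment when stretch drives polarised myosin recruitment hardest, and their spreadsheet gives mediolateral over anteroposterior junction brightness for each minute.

These numbers come from sorting junctions by their current angle, and pulling changes that angle. Already bright junctions can turn mediolateral, so I could end up harvesting at peak rotation.

I'll fit each cell's junction intensities to m + a·cos2θ + b·sin2θ, where θ is junction angle, and compute A = √(a² + b²) before averaging within explants. Alignment gets its own plot. I'll pick the time when dA/dt most exceeds the slack controls. Reports of stretch-induced recruitment conflict, so I must first check that any excess holds across explants.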